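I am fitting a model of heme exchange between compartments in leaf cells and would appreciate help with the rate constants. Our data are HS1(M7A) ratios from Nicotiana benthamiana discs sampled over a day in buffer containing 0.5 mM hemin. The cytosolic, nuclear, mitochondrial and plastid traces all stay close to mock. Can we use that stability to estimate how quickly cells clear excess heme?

Those traces cannot give a clearance rate, because you have no evidence that excess heme arrived. Discs bathed without surfactant can show no sensor change even in the cytosol. Limited uptake is the likely explanation, though it is unproven.

Pause the fitting and establish a perturbation that works. Using age-matched leaves, drive heme synthesis with 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for 24 dark hours. Restrict synthesis in other discs with 0, 125, 250 and 500 µM gabaculine for a day.

Compare summed EGFP over summed mKATE2 with each compartment's own mock. Look for a decline with ALA and an increase with gabaculine in cytosol, mitochondria and plastids. The nucleus will probably stay almost flat, so do not interpret that as rapid clearance either.

Since laboratories report differing results, verify this by repeating hemin in the same session. If ALA works and hemin does not, leave the hemin traces out of the fit. Even responsive traces supply only relative changes, so do not enter them as concentrations.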